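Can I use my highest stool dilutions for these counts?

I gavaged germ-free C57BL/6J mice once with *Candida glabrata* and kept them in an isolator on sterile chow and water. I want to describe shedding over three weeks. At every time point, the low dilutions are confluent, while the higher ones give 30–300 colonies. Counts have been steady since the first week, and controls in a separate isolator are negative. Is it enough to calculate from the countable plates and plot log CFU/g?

Yes, that is the right analysis. Extra care is needed when *C. glabrata* has to persist among an intact bacterial community. In conventional mice without antibiotics, a dose of 10⁸ cells can leave only around 10³ CFU/g in the cecum at three weeks. Even that comes from a single facility, and other labs can see clearance within days, with no known explanation. Anyone using such mice should check persistence in a local plain-water pilot and plate undiluted material.

Your mice were germ-free, so there are no bacterial competitors to suppress the yeast and no resident community to preserve. Your counts are also steady and far above the detection limit. You need neither an extra pilot nor more sensitive plating.

Take the countable plates and multiply colonies by the dilution factor and homogenate volume. Divide by the product of plated volume and stool mass in grams, keeping both volumes in the same units. Plot each mouse's log CFU/g against time, and describe the result as shedding from mice colonized with this yeast alone.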